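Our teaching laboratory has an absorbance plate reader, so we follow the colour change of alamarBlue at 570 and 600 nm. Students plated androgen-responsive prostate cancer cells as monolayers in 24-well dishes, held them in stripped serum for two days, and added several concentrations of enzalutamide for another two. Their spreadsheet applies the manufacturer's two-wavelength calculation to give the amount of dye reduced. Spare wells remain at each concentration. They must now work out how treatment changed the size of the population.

The amount of dye reduced in a well is the number of cells multiplied by the amount each cell reduces. This holds whether the product is detected by colour or by fluorescence.

Call the background-corrected amount P. Within the linear range, P = n × a × t, where n is cell number, a is activity per cell and t is incubation time. For equal incubations, time cancels on dividing by vehicle:

relative P = relative n × relative a.

Treating the spreadsheet value as population size silently sets relative a to one. Yet 48 hours of enzalutamide or abiraterone acetate can increase dye reduction dose-dependently in hormone-deprived monolayers whose DNA and ATP are unchanged or a little lower. The class could therefore conclude that an inhibitor stimulates growth.

To separate the factors, let relative DNA stand for relative n and rearrange:

relative a ≈ R = relative P / relative DNA.

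Students can obtain each term as follows.

First, they check linearity with cell number and time, choosing a dye concentration their reader detects well. This establishes the working range, although an untreated dilution series says nothing about a in treated cells.

Second, they examine the spare wells under the microscope and assay DNA and ATP at each concentration. Haemocytometer counts can replace DNA.

Third, they subtract backgrounds, including medium with enzalutamide and dye. That blank can be perfectly clean, since the extra reduction requires cells.

Fourth, they express everything as a fraction of stripped-serum vehicle. A complete-serum vehicle serves only to show the drop caused by deprivation.

Fifth, they answer the population question from DNA or counts, and quote 100 × (R − 1) as the dye's percentage overestimate.

Finally, they repeat with fresh cultures. An R reliably above one means more reducing activity per unit DNA. Support for the enzalutamide effect rests on a single cell line, so their own repeats must establish its size.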